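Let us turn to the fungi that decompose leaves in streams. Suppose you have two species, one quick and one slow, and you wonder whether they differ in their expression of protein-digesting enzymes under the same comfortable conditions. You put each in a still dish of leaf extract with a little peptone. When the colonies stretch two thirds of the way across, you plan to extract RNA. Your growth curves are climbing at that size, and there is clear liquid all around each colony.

What does that clear liquid contain? You cannot tell by looking. Nutrients move toward the colony from beyond its edge, and a mat covering a fifth of a shallow dish may already have taken half the free amino acids. Growth can continue after they are gone, perhaps on reserves. If one fungus reacts strongly to hunger and the other barely responds, you will mistake that for a difference in their well-fed metabolism.

So you measure the liquid. Using one batch and depth, follow each species from about a tenth to four fifths coverage. Filter the broth, precipitate its protein, and put it through an amino acid analyzer. Spent concentration divided by uninoculated concentration gives the fraction left. Choose a harvest that leaves around half or more, at similar concentrations for both fungi. Then repeat the measurement on every experimental dish, because inocula vary, and reject those below your preset limit.

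Remember that one half is a working rule, with no guarantee that hunger responses have yet to start. Each new organism and medium needs its own calibration, including a check of which nutrient goes first.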